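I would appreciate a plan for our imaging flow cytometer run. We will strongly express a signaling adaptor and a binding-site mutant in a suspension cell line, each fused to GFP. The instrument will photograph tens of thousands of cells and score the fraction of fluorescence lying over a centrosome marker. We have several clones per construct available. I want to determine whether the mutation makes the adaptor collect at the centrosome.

A quick comparison could credit the mutation alone with a difference that also requires GFP, and the huge cell count would make it look convincing. Overproduced mutants can localize differently under different tags while the wild type appears constant. That is established for one Tetrahymena ciliary kinase and needs testing for your adaptor. Further cells or clones cannot test it.

Before the main run, fuse both forms to an unrelated monomeric protein such as mScarlet. Retain the parent line, promoter, linker and attachment point, and confirm that the new wild type still signals. Run all four constructs in one session at similar protein levels. Establish those levels with something common to all four, such as an adaptor immunoblot, because equal brightness in different channels does not mean equal abundance. Apply the same centrosome mask and calculate mutant minus wild-type score for each tag.

If just one tag gives enrichment, the run cannot tell you which to trust. Try antibody staining of comparably expressed untagged mutant, including adaptor-null cells. Report centrosomal accumulation as a property of the mutant only if both tags support it.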